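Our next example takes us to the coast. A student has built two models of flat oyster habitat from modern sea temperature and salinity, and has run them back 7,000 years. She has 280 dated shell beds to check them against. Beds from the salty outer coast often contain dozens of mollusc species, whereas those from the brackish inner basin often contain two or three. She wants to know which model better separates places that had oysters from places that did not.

Notice that the short species lists come from brackish water, which her models probably rate as poor for oysters. Suppose she throws those beds out as unreliable. She loses absences that the models got right, together with a few presences that they missed. The oyster-free beds left over are mostly on the outer coast, where they count as false positives. So sensitivity and precision can go up while specificity and AUC go down. The true skill statistic, which is sensitivity plus specificity minus one, drops whenever the loss outweighs the gain. And she hasn't changed a single prediction.

We have little evidence on how general this is, so she should look for herself. What share of rich beds is predicted suitable, and what share of poor beds? She asks that once for presences and once for absences.

Then she locks her thresholds using modern data and scores every bed. She repeats with at least two species, then three, up to about ten, stopping if either class dwindles. She records counts and prevalence each time, because rising prevalence alone lifts precision. The question these cutoffs answer is whether the better model remains the better model.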